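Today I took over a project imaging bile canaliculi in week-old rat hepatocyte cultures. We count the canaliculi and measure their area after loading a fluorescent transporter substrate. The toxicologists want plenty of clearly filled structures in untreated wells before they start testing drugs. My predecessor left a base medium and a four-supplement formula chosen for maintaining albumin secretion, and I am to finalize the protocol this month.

Albumin tells me how that formula serves one hepatocyte function, but I need evidence about canaliculi. Malaria liver-stage culture offers a warning: a cocktail that preserves hepatocyte differentiation supports schizonts poorly, even though three of its ingredients help separately. Whether anything similar happens here is unknown, so I will check.

I will split one cell preparation among the base, each supplement alone and the complete formula, keeping solvent and feeding identical through to imaging. Canalicular number, area and dye intensity will get separate scores, since a supplement may improve just one. Nuclear counts will tell me whether cells are being lost. I will compare well medians across at least three independent preparations.

Dye accumulation matters most to the toxicologists, so it will determine the best single supplement. The full formula, or any pair I try later, stays only if it beats both the base and its best ingredient on the same plate. Two helpful supplements may interfere with each other, so I will never pool the winners without testing the result.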